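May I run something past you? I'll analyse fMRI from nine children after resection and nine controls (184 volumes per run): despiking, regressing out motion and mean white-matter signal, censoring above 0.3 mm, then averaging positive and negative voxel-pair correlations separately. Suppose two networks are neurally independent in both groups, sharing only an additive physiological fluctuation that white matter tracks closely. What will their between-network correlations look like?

They should scatter around zero in both groups, with small positive and negative averages of about equal size.

Each voxel contains its own network's activity, the shared fluctuation and noise. The shared part initially pushes correlations positive, but white matter tracks it closely, so regression removes nearly all of it and leaves independent signals.

Now, could the regression itself make the networks anticorrelated? That happens with the global mean, because it contains the networks' own activity, and removing it forces the residuals to balance one another. Your white-matter regressor would need to contain appreciable signal from both networks to do the same. As you describe it, it measures the physiological fluctuation, so that constraint doesn't arise. If its tracking is slightly imperfect, the leftover shared signal would nudge correlations slightly positive.

Then there's the size of the scatter. With 184 independent volumes, chance correlations would have an SD of about 0.07. Allowing for autocorrelation, censoring and the regressors, I'd roughly estimate 0.1 to 0.15. About half the voxel pairs will land on each side of zero, and averaging each half gives about 0.8 times that SD, so something like +0.1 and −0.1.

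Those two values are just what splitting sampling noise by sign produces. With similar amounts of usable data, patients and controls should look alike, and the overall signed mean should be essentially zero.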